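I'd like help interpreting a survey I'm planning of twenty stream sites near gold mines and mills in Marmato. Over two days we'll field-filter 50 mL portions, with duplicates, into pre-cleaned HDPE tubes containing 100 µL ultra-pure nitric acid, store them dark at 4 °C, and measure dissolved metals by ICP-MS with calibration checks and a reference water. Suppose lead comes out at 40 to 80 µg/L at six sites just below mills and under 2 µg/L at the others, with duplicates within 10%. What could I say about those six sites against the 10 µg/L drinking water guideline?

Your plan has no field blank, which is the usual check on lead picked up from tubes, filters, acid or handling in a dusty mining district. Here, though, the results would themselves limit how much that could matter. The fourteen low sites went through the same materials and procedure, so any routine contamination must be under 2 µg/L, against readings of 40 to 80. Dust picked up specifically near the mills would have to add roughly 2 to 4 µg of lead to each tube, at all six sites, and do so evenly enough for the duplicates to agree within 10%. Stray particles are far too erratic for that to be a credible explanation.

Provided the calibration checks and reference water pass, you could say that dissolved lead at those six sites was four to eight times the 10 µg/L drinking water guideline when sampled. Even subtracting the full 2 µg/L and allowing 10% for measurement error leaves the lowest above three times the guideline. The guideline applies to total lead, which can only equal or exceed your filtered values, so the exceedance is conservative.

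Report it as a two-day survey in which all six exceedances lay just below mills, consistent with inputs from milling, while the other sites were under 2 µg/L. Water from those six reaches would be unsuitable for drinking without treatment that removes lead.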